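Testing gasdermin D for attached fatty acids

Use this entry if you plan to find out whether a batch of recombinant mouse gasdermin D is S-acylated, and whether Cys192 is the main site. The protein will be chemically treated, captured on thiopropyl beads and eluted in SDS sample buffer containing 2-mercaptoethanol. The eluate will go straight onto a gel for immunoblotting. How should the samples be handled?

Use the 2-mercaptoethanol as planned. Reductants are a concern when cleaved mouse gasdermin D is counted at 2 nM on washed PI(4,5)P2 bilayers, where a 1 mM dose lowers spot density. That outcome varies between labs, so anyone doing such imaging should omit them and check their own batch. Here the eluate goes onto a gel and never has to bind a membrane, and reduction is how you recover it.

1. Process wild-type and C192A protein side by side, saving an input sample of each. The mutant shows how much signal depends on Cys192, and the inputs reveal unequal loading.

2. Denature the protein and block free thiols with 10 mM N-ethylmaleimide. Any cysteine left unblocked could bind the beads and be mistaken for an acylation site.

3. Remove excess N-ethylmaleimide, since it would otherwise cap the thiols you are about to expose.

4. Divide each sample in two. Give one part about 1 M hydroxylamine at neutral pH to cleave thioesters, and give the other a matching buffer without hydroxylamine. The second part measures background capture.

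5. Incubate with thiopropyl beads, then wash. Newly exposed thiols attach through disulfide bonds, so these solutions must contain no reductant.

6. Elute in sample buffer with 2-mercaptoethanol. This breaks the bonds to the resin and releases the captured protein.

7. Blot the eluates beside the inputs. A band that depends on hydroxylamine indicates S-acylation. Expect mouse protein to test positive even when made in E. coli, with a much weaker signal from C192A.

None of these steps requires the protein to assemble on a bilayer, so the cause of spot loss in imaging has no bearing on them. Elute with the usual reducing sample buffer and run the gel.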